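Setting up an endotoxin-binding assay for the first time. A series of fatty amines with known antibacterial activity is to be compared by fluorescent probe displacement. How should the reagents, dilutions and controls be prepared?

Use BODIPY TR cadaverine, whose fluorescence is quenched by LPS and recovers on displacement. These are reasonable starting conditions:

1. Prepare 50 mM Tris, pH 7.4, in endotoxin-free water. Omit magnesium and calcium, which compete for LPS.
2. Dissolve E. coli O111:B4 LPS at 1 mg/mL, vortex thoroughly, sonicate briefly and freeze aliquots. Use one lot throughout.
3. Store 1 mM dye in DMSO, frozen and dark. Each day, mix 10 µM dye with 20 µg/mL LPS, making 20% extra.
4. Dissolve the amines at 10 mM in DMSO, or ethanol if necessary. Dilute serially in solvent, then into buffer, for 1% final solvent. For monoamines with low MICs, start at 1/8, 1/4, 1/2 and 1 times MIC. Otherwise, try about 0.1 to 100 µM.
5. Combine 50 µL each of compound and mix in black nonbinding plates, in triplicate. After 30 minutes in the dark, read at about 580 nm excitation and 620 nm emission.
6. Include buffer, dye alone, LPS plus dye with solvent, a polymyxin B curve, and each amine with dye but no LPS.

Run polymyxin first, adjusting LPS until you get at least a threefold signal window. Set LPS plus dye to 0% and the polymyxin plateau to 100%, then compare molar concentrations giving 50% over three days.

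Long chains can precipitate or aggregate, so watch for haze. Even with clear wells and normal controls, the signal can fall from about twice the MIC, probably because mixed amine and LPS micelles quench the probe again. The turning point varies, so first titrate one or two amines to four times MIC and adjust your range. Fit only the rising part, without treating the peak as saturation. Dansyl polymyxin is a useful second probe if the amines interfere with this one.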